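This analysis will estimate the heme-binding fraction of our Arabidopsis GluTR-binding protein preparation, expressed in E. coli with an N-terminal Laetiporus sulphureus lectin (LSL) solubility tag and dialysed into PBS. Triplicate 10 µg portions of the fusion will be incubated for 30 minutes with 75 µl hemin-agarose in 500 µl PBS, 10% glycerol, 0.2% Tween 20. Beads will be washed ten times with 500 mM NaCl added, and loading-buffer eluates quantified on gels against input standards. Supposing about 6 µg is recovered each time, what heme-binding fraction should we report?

Your calculation would give 6 µg out of 10 µg, or 60%, provided that protein stays on the beads only by binding heme. Following the fusion onto the resin shows a second route. LSL is a lectin that recognises β-galactosides, and agarose is a galactose-based polymer. This is why LSL also serves as an affinity tag, binding plain agarose or Sepharose and eluting with lactose. Your fusion can therefore bind the bead itself, whether or not its GluTR-binding portion is folded or able to bind heme.

The washes are unlikely to remove that contribution. Salt and Tween suppress electrostatic and hydrophobic sticking, but neither competes for the sugar-binding site, and 75 µl of resin offers ample matrix for 10 µg of protein. Loading buffer then releases protein held by either route into the same band. The tag could readily account for all 6 µg, and the triplicates would agree just as well.

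The missing 4 µg is not necessarily inactive, either. Some heme-bound protein could dissociate during ten washes or remain in the bead volume after elution. Since the errors run in both directions, 60% is not even a secure upper or lower bound.

You should not report a heme-binding fraction from this experiment. It would show only that about 60% of the fusion was recovered from hemin-agarose, probably in large part through the tag. Cleave off and remove LSL, or use a non-lectin tag, then repeat with matched plain agarose and free-hemin competition. For a quick diagnosis, test the fusion on plain agarose and LSL alone on hemin-agarose, with and without roughly 0.2 M lactose throughout. To obtain an actual fraction, titrate the tag-free protein with hemin in solution, following the Soret absorbance at a protein concentration well above the dissociation constant, and compare the endpoint with the expected stoichiometry.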